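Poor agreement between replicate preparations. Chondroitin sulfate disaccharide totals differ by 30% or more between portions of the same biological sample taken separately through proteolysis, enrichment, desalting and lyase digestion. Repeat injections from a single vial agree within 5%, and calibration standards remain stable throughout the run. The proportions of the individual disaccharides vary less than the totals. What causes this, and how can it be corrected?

The likeliest cause is variable recovery during enrichment or desalting. Consistent injections and standards largely clear the instrument, while steadier proportions than totals suggest that material is being lost in bulk.

Losses commonly come from overloaded ion exchangers, incomplete elution, leaky filters or dislodged pellets. Load well below capacity at no more than about 0.15 M salt, and elute with two or three portions of 2 M NaCl. Desalt intact chains on 3 kDa filters, since released chains can pass larger cutoffs, and rinse the membrane twice when collecting. If precipitating, use three to four volumes of ethanol with sodium acetate overnight in the cold.

Incomplete lyase digestion is next, often because residual salt varies between tubes. Nucleic acids also co-purify on anion exchangers and can inhibit chondroitinase ABC. Standardise the washes and digest in about 50 mM Tris and 60 mM sodium acetate, pH 8, at 37 °C, substituting ammonium acetate for mass spectrometry. Uneven sampling or proteolysis can also contribute, so homogenise before dividing and add fresh protease until no fragments remain. Inactivate it before adding the lyase.

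To locate the problem in one experiment, spike triplicate portions of one homogenate with intact chondroitin sulfate before proteolysis, before desalting or just before lyase digestion. Use several times the endogenous amount, include unspiked controls, and keep all flow-throughs and washes. The faulty stage lies between the last spike with erratic recovery and the first with consistent recovery. If all spikes recover well but unspiked totals scatter, suspect sampling or proteolysis. Also redigest a low sample with fresh lyase, as a rise confirms incomplete digestion. If digestion stays incomplete despite thorough desalting, treat a portion with Benzonase and 2 mM MgCl2 for two hours at 37 °C, then heat-inactivate and wash on the filter before adding the lyase. Keep this step if it raises the total.

For routine work, add an internal standard disaccharide before any cleanup or labelling of the digest, and include a pooled control in each batch. With mass spectrometry, isotope-labelled standards also correct for ion suppression, which repeat injections won't reveal. Disaccharide standards cannot correct earlier chain losses, so if these persist, wash and digest on a single filter and collect the disaccharides in the filtrate.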